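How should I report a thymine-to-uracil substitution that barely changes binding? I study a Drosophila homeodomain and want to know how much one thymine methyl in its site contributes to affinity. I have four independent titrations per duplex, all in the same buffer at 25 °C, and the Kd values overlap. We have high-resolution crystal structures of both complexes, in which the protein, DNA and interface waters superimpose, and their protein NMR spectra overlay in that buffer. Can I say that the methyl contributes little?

Yes, provided your error bars are narrow enough, and the ordinary calculation is all you need.

An unchanged uracil Kd can mislead when removing the methyl lets the complex rearrange and possibly recover energy elsewhere. Someone without structural information should check for that by comparing cytosine with 5-methylcytosine and footprinting free and bound DNA. You have already examined both complexes, however. They match in the crystal, and the spectra support that match in solution. The assumption behind the uracil test holds, so you can proceed with the data you have.

1. Check that each titration reached equilibrium and covered the transition and plateau. If the labeled DNA was not well below the Kd, fit with an equation that accounts for depletion.

2. Fit each titration separately and take the natural logarithm of its Kd. Average those logarithms for each duplex.

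3. Calculate ΔΔG = RT ln[Kd(U)/Kd(T)] by subtracting the thymine average from the uracil average and multiplying by 0.59 kcal/mol. A positive value means that the methyl favors binding.

4. Calculate the standard error as 0.59 × √(sU²/4 + sT²/4), where sU and sT are the standard deviations of the two sets of logarithms. If the scatter is similar in both sets, you have six degrees of freedom, and the 95% confidence interval extends about 2.45 standard errors to either side.

5. Report both Kd values, the energy difference and its interval. The upper limit tells readers how large a contribution your measurements could have missed. For scale, a twofold change in Kd corresponds to about 0.4 kcal/mol. If the interval includes effects large enough to matter to your argument, add replicates.

With a tight interval around zero, write that the methyl contributes little to affinity under these conditions. Show the structural overlay next to the binding curves, so that readers can see that both numbers describe the same mode of binding.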